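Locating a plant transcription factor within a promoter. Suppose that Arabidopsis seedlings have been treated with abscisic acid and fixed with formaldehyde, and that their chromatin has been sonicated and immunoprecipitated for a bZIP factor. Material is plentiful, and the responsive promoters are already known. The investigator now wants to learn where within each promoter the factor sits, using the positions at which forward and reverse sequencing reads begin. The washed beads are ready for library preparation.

For this purpose, ligate adapters to the ends made by sonication. Those ends bracket the crosslink, giving a forward lobe to its left and a reverse lobe to its right. On-bead tagmentation is quicker and suits the detection of enriched regions, but it mixes the strands, can favor long fragments and adds sequence bias. It therefore locates sites less precisely, despite cutting the DNA again.

Start from consistently short chromatin. Elute, reverse crosslinks and purify, then end-repair, A-tail, ligate with T4 DNA ligase and index by PCR. Remove adapter dimers while retaining short inserts, and sequence paired-end. Estimate each site as (forward mode + reverse mode)/2. Use summit-to-motif distances and replicate agreement to decide which neighboring motifs cannot be distinguished.

Because the evidence comes from a few yeast factors, check a pilot at strong, isolated motifs, viewing both 200 bp and 2 kb windows. Subtract background, add forward ends on the left to reverse ends on the right, and divide by all ends. Clean separation approaches 1, while complete mixing gives 0.5.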